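A quick look at the edited fraction of survivors can make a bacterial mating with excess donors seem a success. That fraction hides the recipients killed by repeated contact, so the total number of edited cells may have fallen. I should count edited cells per mating.

My other reading concerned adding repeats to yeast gene arrays by nicking both flanks. Picking the two guides that score best alone can give less expansion than pairing strong with moderate, possibly because coincident breaks hinder repair. In each case an attractive score invites more force, while the real output has already peaked.

Here is what I have to make.

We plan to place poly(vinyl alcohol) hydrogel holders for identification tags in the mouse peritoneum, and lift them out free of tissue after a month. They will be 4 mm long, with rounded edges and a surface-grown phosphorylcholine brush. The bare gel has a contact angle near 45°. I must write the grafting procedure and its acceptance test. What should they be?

Again there is a step I can intensify and an easy score to chase. Contact angle would be my surviving fraction or solo guide ranking, while clean retrieval is the output. Growing polymer until the angle vanished could mean passing the worst holders and rejecting the best.

For this coating, that danger is real. A micrometre brush wets perfectly and can become much more heavily encapsulated than bare gel, with roughness the probable cause. A smooth brush of about ten units can escape encapsulation.

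The procedure will therefore specify ten monomers per sacrificial initiator, at 500 and 50 mM, with conversion checked by NMR. A batch will pass if it shows surface phosphorus and is no rougher than bare gel, ideally about 1.5 µm RMS. An angle still near 45° is expected. Complete wetting will count as a sign of overgrowth, and a rough batch will be remade with more free initiator.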